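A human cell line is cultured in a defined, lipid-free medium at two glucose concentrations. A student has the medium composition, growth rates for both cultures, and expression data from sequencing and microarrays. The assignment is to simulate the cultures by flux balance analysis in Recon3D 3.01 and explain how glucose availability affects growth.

**Question 1. What happens if the student simply enters the medium and maximises biomass?**

With sinks closed, growth is zero at any glucose concentration. The network makes real fatty acyl-CoAs but cannot turn them into Rtotal, Rtotal2 and Rtotal3, the stand-ins required for lysophosphatidic acid and the biomass phospholipids. With default sinks, growth appears because a triglyceride sink supplies those groups, together with carbon and energy that the cells were never given. Neither result describes the culture.

**Question 2. What must be done before any growth prediction is useful?**

The missing connection must be built. Close sinks, demands and all uptake except the medium and oxygen, preserving default secretion. Then add these reactions to the cytosol:

- stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA
- Rtotal-CoA ↔ Rtotal2-CoA
- Rtotal-CoA ↔ Rtotal3-CoA

The equal ratio is an assumption, best replaced by measured composition with CoA kept balanced. Because the pool needs all its donors, show that each can feed a temporary demand. Choose the octadecadienoyl isomer carefully, as linoleate is an essential fatty acid. Finally, establish that phospholipids and biomass are produced, and that closing all uptake leaves no ATP or carbon production.

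**Question 3. How should the glucose levels then be compared, and with what reservations?**

Measured uptake is preferable, since concentration divided by time can inflate the glucose effect. Failing that, use expression. Replace zeros, which can prevent growth, with the gene's array-to-median intensity ratio multiplied by the RNA-seq median. Unmatched genes take the largest observed value. Sum over isoenzymes and take the minimum over subunits, then cap permitted directions at α × score. Reactions lacking genes keep their bounds. Decrease α from a nonbinding value until the measured pattern is reproduced.

That agreement is fitted and supporting evidence is sparse, so test it against independent cultures. Lipid fluxes remain unvalidated, media containing lipids need explicit lipid uptake, and other versions should be checked before repair.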